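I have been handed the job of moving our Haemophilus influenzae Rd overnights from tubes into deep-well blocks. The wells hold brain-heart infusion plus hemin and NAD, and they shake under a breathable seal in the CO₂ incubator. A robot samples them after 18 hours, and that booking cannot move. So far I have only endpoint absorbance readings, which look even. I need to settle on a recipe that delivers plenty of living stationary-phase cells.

Absorbance includes dead cells, so I need colonies. These cultures will sit for hours in their own acid, just as in tubes, and extra base should offset that. They tolerate starting at pH 9.0, which might quadruple my live yield over the ordinary recipe.

I'll set sterile broth to pH 7.5, 8.5 and 9.0 with NaOH, refilter, and add supplements last because alkali degrades NAD. Gas exchange differs in blocks, so I can't assume the winner. I'll seed equally, plate at the robot's sampling time on three days, and choose by viable count.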